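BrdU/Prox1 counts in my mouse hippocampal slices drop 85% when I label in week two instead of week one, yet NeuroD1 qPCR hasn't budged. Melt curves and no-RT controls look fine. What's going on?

Most likely both results are right. Neurogenesis falls steeply during the first week in postnatal slice culture, but whole-slice NeuroD1 mRNA can stay near its starting level for two weeks. It marks differentiating progenitors in vivo, but isn't a valid bulk readout in these cultures. The reason is uncertain. Maturing granule cells may fail to switch it off, and expression in older neurons may swamp the newborn cells' share.

The other thing to check is the labeling. If you fixed both groups on the same day, the week-two cells had less time to turn on Prox1, so match the pulse and chase lengths. Less likely, the glial cap on older slices is limiting antibody access. Prox1 staining that fades with depth would reveal that, and resectioning would fix it.

The quickest test is to stain spare slices from both ages for NeuroD1, DCX and Ki67. Fewer bright NeuroD1/DCX cells in the dentate, with NeuroD1 persisting in mature neurons, would support the explanation. Also count total BrdU cells in your existing dentate images. A similar drop there suggests reduced proliferation or survival, whereas a steady total suggests a shift toward glia or too short a chase.

I'd keep the counts as your main readout, reported per dentate because the slices flatten. For a supporting PCR, run Dcx on your remaining cDNA, adding Hes5 for stem cell Notch signaling and Tbr2 if there's enough, and move to microdissected dentate if those signals are weak. Use freshly cut slices as the baseline, since much of the Dcx and Hes5 drop happens by day 3. Expect both to fall less than your counts, and revalidate them if you add a drug. If you need ongoing neurogenesis, label in the first few days. You can also try serum-free medium, though it may not prevent the decline.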